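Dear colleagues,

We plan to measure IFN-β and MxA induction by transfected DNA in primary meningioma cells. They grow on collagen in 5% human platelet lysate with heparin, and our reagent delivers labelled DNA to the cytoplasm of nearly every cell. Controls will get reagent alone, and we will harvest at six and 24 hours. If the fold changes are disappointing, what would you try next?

Thank you for the details. Most people would blame poor transfection, but your delivery to nearly every cell makes that unlikely.

We would look instead at the undefined biological material that controls and treated cells share. When a preparation comes with its own stimulus, withholding yours doesn't switch it off, and adding yours achieves little. A shortened DNA-unwinding enzyme, for instance, can appear not to need ATP, probably because nucleotide stays bound during purification. Its dependence shows after further dialysis.

Your reagent-only wells could be similarly supplied by the lysate. They would read high, and you might wrongly conclude that these tumours sense DNA poorly.

Platelet lysate can itself activate type I interferon signalling in glioblastoma cells, including IRF3, IFN-β and MxA, and dropping to 2.5% doesn't abolish the signalling. Whether meningioma cells do this needs checking. Move some into 10% fetal bovine serum without heparin for two or three passages, or longer if the baseline keeps falling. Compare untransfected cells in serum, serum plus heparin, and lysate at both timepoints. Express everything against serum, since normalising within each medium hides the difference. If lysate is responsible, the serum baseline should be lower. Confirm that added interferon raises MxA there, then repeat the transfection in serum.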